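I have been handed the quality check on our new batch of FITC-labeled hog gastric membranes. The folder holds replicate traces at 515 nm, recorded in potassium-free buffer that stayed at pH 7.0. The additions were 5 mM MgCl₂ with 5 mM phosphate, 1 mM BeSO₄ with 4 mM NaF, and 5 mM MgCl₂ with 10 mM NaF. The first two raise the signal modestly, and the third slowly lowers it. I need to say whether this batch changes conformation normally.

The falling trace deserves a moment's thought. I would distrust a decrease if the cuvette contained aluminum fluoride, which can quench FITC regardless of what the protein is doing. Looking through the additions again, I see that none contains aluminum. The decrease belongs to magnesium fluoride, which is expected to lower the signal on this enzyme. I can read all the traces in the normal way.

I will correct for dilution and baseline drift, then calculate 100 × (plateau − baseline)/baseline for each replicate. Magnesium fluoride has a half-time of roughly a minute, so I will take its plateau after at least seven half-times, around eight to ten minutes in.

The phosphate cuvette gives me true E2P as the reference. A good batch should brighten by somewhat under a tenth there, brighten similarly with beryllium fluoride, and dim by about as much with magnesium fluoride. If the numbers fit, I will pass the batch. My note will describe the responses as consistent with normal cytoplasmic domain movements, without claiming anything about the luminal gate.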